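The cellular thermal shift assay is meant to show that a drug binds its target, by detecting a change in the protein's resistance to heat. However, GSK′872, a known inhibitor of the kinase RIPK3, gives no detectable change in cells, and nobody knows why. An event can be real without having the consequence that an instrument watches for. Users of our behaviour suite face a related choice.

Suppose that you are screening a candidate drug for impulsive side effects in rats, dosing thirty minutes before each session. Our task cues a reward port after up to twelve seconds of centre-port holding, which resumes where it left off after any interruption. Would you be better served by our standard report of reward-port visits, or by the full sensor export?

The standard report watches an action's final consequence, so actions abandoned earlier leave no trace in it. Here, leaving too soon is the binding, and entering a reward port is the heat shift. A drug that mostly increases aborted departures could be wrongly cleared. We can't predict whether yours will, but unlike the kinase problem, this can be checked within the same assay.

Request the full export, and name two primary outcomes: early reward-port entries, and early withdrawals that end in a prompt return to the centre. The latter are several times more frequent and can reveal effects that entries miss. Filter out flicker and prolonged absences before unblinding, calculate both rates per trial, and compare doses separately for holds below and above four seconds.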